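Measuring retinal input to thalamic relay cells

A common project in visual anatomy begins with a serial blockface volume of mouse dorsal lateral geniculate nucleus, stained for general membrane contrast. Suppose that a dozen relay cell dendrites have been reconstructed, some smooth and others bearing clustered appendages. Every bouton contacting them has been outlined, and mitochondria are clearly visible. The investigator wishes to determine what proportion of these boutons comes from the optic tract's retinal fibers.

Pale mitochondria are a useful first screen, but even in a large bouton they do not prove retinal origin. Inhibitory interneurons bear vesicle-filled dendritic terminals, termed F2 boutons, of comparable volume, and their mitochondria are often not clearly dark. Because blockface images may not reveal flattened vesicles or symmetric synapses, a count based on appearance can be too high. Unless retinal terminals are directly labeled, proceed as follows, giving most care to steps 2 and 3.

1. Using successive sections, record mitochondria as pale, dark, ambiguous or absent. Include small boutons, since many pale ones are small. Retain boutons without mitochondria in the denominator and examine their axons, which usually hold dark mitochondria.
2. View every face of each pale or ambiguous bouton. A bouton that is both presynaptic and postsynaptic is classed as F2.
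3. Trace all other candidates to their source. A dendrite with release sites identifies an interneuron. An axon with uniformly pale mitochondria supports retinal origin. Leave truncated or doubtful cases unresolved.
4. Give the putative retinal fraction as R/N to (R+U)/N, where R is accepted candidates, U is unresolved candidates and N is all boutons, including F2. The interval expresses only uncertainty in classification. Also state the number of pale boutons found to be F2.
5. Tabulate by branch order and dendrite type. X-like dendrites, which bear triads, may have a severalfold higher share of pale boutons than Y-like dendrites, which have adherent junctions and lack triads.

Expect the greatest error at triads, where a retinal terminal contacts a dendrite and an F2 bouton that also contacts that dendrite. Review these last: when two supposedly retinal boutons are joined by a synapse, the receiving one is probably F2.

The overcount has not been quantified, and findings differ among laboratories, so apply no borrowed correction factor. Instead, grade proven interneuron terminals blind to establish how often they appear retinal with your stain. If screening was omitted, report the pale boutons as putatively retinal and say that they may include interneuron dendritic terminals.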